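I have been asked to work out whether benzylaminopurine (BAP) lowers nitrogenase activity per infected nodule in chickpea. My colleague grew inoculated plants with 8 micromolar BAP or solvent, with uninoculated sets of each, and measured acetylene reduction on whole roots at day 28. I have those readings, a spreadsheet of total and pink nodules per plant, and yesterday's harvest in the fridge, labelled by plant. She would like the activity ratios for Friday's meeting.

Everything depends on my denominator. The pink column is tempting, but BAP-treated chickpeas of this age can carry pink pseudonodules with no rhizobia. If half the pink structures were uninfected, I would halve the activity per nodule and might report an impairment that does not exist. Peripheral vasculature occurs in both types, and shape is only a hint. I need to see infected cells.

1. I will use the inoculated solvent plants as positive references and the uninoculated BAP plants as negatives. The uninoculated solvent plants will flag contamination.
2. I will confirm each plant's total and draw a random sample from it, regardless of colour.
3. I will embed these in 3% agarose, cut central 100 micrometre vibratome sections and stain with 0.05% toluidine blue at pH 4.4, timing the stain on my references.
4. Large central cells with dark purple contents will count as infected. If several sections show only smaller cells with unstained interiors, I will record no infection. Wall staining does not count, and decayed structures are unscorable.
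5. I will multiply each plant's total by its own infected fraction, never borrowing one from another treatment. Its activity divided by that estimate gives the ratio. Plants with an estimate of zero get reported separately.
6. To check the negatives, I will surface-sterilise about ten intact pseudonodules from different plants in 1% sodium hypochlorite for five minutes, rinse, crush and plate on rhizobial medium at 28°C, with true nodules alongside. Other bacteria may grow, so the test is whether isolates nodulate sterile-grown chickpeas without cytokinin. That answer will come after Friday.

The evidence for pink pseudonodules is thin, and scoring error with both BAP and rhizobia present is unmeasured, so I will show my reference sections too. Staining establishes infection only, and the activity must come from her assay.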